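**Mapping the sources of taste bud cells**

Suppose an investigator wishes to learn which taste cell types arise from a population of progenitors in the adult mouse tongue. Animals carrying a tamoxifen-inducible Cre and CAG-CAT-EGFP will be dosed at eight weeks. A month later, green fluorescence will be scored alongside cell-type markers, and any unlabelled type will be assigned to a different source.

One reporter can overlook an entire cell type. In four-week-old P0-Cre olfactory epithelium, native CAG-CAT-EGFP misses neurons that amplified ROSA26-lacZ staining detects. Laboratories differ in their results, and the effect is not established in tongue, so check for it there. Breed in a ROSA26-targeted reporter separately, immunostain both reporters with matched amplification, and compare each cell type against Cre-negative controls. Validate recombination at eight weeks too, since early ubiquitous Cre demonstrates expression without demonstrating adult recombination. Complete these comparisons before assigning any cell type another source.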